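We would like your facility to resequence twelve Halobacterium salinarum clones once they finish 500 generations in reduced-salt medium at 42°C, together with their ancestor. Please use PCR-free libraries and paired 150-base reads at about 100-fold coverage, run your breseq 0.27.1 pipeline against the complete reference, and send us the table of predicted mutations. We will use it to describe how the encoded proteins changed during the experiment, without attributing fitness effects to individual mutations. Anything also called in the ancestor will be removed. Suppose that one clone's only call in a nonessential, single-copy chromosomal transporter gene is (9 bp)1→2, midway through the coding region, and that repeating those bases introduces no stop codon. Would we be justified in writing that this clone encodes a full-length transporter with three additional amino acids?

Nine extra bases preserve the reading frame wherever they fall within a codon, and you have excluded a new stop. A simple tandem duplication would therefore add three amino acids. PCR-free libraries at 100-fold coverage make an amplification artifact or random sequencing error unlikely, and a single-copy gene leaves little room for confusion with a paralog. Subtracting the ancestor deals with differences your strain already carried.

The harder question is whether the two copies really sit next to each other. Halobacterium salinarum carries many active insertion sequences, which are a major source of its spontaneous mutations. Many duplicate a short stretch of target DNA when they insert, and nine bases is within the usual range. Such an event also turns one copy into two, but with an entire element between them. A nonessential gene is just where it could persist.

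In breseq, your notation denotes a tandem duplication, and a properly resolved transposition gets a separate kind of call. However, the table is an interpretation of short reads. A 150-base read cannot span an insertion sequence, and identifying one depends on matching two junctions to repeated elements and on how the reference is annotated. Junctions that remain unresolved are listed outside the mutation table, so this being the gene's only call does not exclude something larger.

If an element is there, the transporter is interrupted halfway through and is almost certainly truncated. You would be describing a probable knockout as a slightly longer protein, an error that matters even without any claim about fitness. Fortunately, the existing reads distinguish the cases. A true duplication gives dozens that run from gene sequence through both copies and back into the gene. An insertion gives reads that leave the gene for the ends of an element.

The call may well be right, but I would not write that sentence from the table alone. Let us send the read alignments and unassigned junctions for this locus too, and write it only if reads cross both copies without evidence of an insertion.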